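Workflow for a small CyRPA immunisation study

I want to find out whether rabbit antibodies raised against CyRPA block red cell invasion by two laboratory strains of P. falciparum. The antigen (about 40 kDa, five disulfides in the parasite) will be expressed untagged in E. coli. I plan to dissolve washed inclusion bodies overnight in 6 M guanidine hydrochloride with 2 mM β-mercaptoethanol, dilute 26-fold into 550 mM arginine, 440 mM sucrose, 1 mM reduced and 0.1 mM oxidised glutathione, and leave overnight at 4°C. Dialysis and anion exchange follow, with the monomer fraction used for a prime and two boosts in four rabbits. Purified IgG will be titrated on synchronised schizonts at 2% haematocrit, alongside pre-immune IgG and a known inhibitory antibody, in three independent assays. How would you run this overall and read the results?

Let's start with folding, because blocking antibodies largely recognise CyRPA's native shape. Dilution leaves about 0.23 M guanidine and 0.08 mM mercaptoethanol, so the glutathione can shuffle disulfides while arginine limits aggregation. Some monomer could still be mispaired, but it would need to dominate to defeat immunisation. We can check with reducing and nonreducing gels, size exclusion and a conformation-specific antibody.

Could the IgG preparation itself inhibit growth? Azide or residual elution buffer could, but dialysis into culture medium and identically processed pre-immune IgG make a false positive unlikely.

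So we can run this as planned. We confirm antibody binding for each rabbit, then titrate IgG twofold downward from roughly 10 mg/mL on both strains, starting at about 0.5% parasitaemia. We count new rings after rupture, or later stages by flow cytometry, subtract uninfected-cell background, and calculate inhibition against matched pre-immune IgG. Dose-dependent inhibition with a working positive control, and smears showing normal schizont rupture, supports invasion blocking. That is the likely outcome for both strains, since CyRPA is highly conserved. We report each rabbit's curve, with an IC50 where reached. A negative result would send us back to folding and titre before doubting the target.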